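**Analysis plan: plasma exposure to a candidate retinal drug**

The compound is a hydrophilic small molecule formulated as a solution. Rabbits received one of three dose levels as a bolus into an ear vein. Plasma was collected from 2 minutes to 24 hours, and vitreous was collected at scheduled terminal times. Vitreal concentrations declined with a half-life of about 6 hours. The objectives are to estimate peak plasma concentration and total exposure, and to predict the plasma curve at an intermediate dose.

The dose went into a vein, so all of it was in the circulation from the start. Had it been injected into the vitreous, a slow intermediate stage could have delayed and lowered the plasma peak, and we would simulate both direct transfer and ocular transit. Here there is no absorption step to delay, and standard intravenous analysis applies.

1. Plot plasma concentration against actual sampling time on a logarithmic concentration axis. Flag values below the quantification limit, and do not enter them as zeros.

2. Describe the central amount C and peripheral amount P with these equations:

   dC/dt = −(k12 + k10)·C + k21·P

   dP/dt = k12·C − k21·P

   Here k10 is the elimination rate, and k12 and k21 are distribution rates. Initially, C equals the dose and P is zero. Plasma concentration is C/V, where V is central volume. Drop P if the decline is monoexponential.

3. Estimate the parameters with proportional weighting so that low concentrations count. Report confidence intervals, particularly for V, which a rapid early decline can leave imprecise.

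4. Calculate the initial peak as dose/V, clearance as k10·V, and total area under the curve as dose/clearance. Compare that area with a noncompartmental estimate.

5. Overlay the dose-normalized curves. If they agree, share parameters across groups and simulate the intermediate dose. Otherwise, investigate nonlinear clearance first.

6. Inspect residuals against time and predicted concentration for systematic errors.

7. Summarize the vitreal data separately as ocular distribution. The vitreal half-life will not serve as an input rate to plasma.

These systemic estimates can be held fixed in any later intravitreal work. Evidence for an ocular delay is sparse and inconsistent between labs, so that work should check for it with early and late plasma samples. The present analysis will proceed without a transit compartment.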